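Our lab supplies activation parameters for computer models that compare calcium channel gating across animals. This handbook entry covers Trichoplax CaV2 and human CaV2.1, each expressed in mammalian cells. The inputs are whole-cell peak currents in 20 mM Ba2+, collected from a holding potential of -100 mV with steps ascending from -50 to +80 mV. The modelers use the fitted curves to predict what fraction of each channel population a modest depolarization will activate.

A hasty model would probably open the Trichoplax channel too easily, because its Ba2+ current shrinks pulse by pulse, understating later steps.

1. Record with 50 ms at -200 mV immediately before every test step. This stops the shrinkage, which even 60 s rests cannot do.
2. Treat both channels identically, starting with 30 s between sweeps, so their parameters are comparable.
3. Confirm constant peaks and leak during repeated +10 mV steps, because the mechanism is unknown and seals can suffer.
4. Fit only prepulsed recordings, since the model inherits any bias.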